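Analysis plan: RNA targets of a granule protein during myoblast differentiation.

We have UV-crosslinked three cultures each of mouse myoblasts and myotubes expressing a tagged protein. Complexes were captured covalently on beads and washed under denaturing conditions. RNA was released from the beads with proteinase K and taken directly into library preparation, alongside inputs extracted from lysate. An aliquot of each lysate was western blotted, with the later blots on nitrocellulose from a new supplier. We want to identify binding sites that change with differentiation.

A change of nitrocellulose matters when RNA is imaged on the membrane or recovered from it. Products differ in how much non-crosslinked sample RNA they retain and, separately, in how much foreign RNA they carry. Here the sequenced RNA came straight from beads or lysate and never touched a membrane. We will therefore use the standard analysis, with no comparison of suppliers.

1. We will extract any molecular identifiers, trim adapters, and align reads to the mouse genome. Reads from repetitive RNA families will be counted separately, and PCR duplicates will be removed.
2. We will check usable read depth, library complexity and agreement among cultures within each state. The westerns will serve to confirm that the tagged protein is present and intact.
3. We will call peaks in each captured library and calculate fold-enrichment as the fraction of captured reads in the peak divided by the fraction of matched input reads in the same interval.
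4. We will keep peaks that are significantly enriched in at least two cultures of either state, merge them into one set, and count reads over that set in every library.
5. We will fit a count model that tests whether the ratio of captured RNA to input differs between states, respecting the pairing of samples. This helps separate altered binding from the large expression changes that accompany differentiation. The false discovery rate will be controlled at 5%.
6. We will inspect the leading sites in a genome browser, flag those with sparse input coverage, and summarize their motifs and transcript regions.

The report will give an effect size and adjusted P value for each site, together with replicate agreement. All cultures that pass the ordinary quality checks will be analysed together, and blot supplier will not enter the model.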